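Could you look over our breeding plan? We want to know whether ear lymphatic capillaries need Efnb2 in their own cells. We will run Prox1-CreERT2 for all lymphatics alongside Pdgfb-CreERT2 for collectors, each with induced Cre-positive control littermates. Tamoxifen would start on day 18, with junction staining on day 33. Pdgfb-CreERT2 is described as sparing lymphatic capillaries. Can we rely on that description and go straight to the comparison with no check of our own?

Map recombination yourselves, in ear skin with your day 18 dosing, by crossing in a reporter such as R26-mTmG. Your two drivers are the right design, but interpreting them depends on where Cre acts in your animals.

With Pdgfb-CreERT2 induction at three weeks, capillary buttons look disorganized two weeks later even though the driver normally spares them. That is probably secondary to collector damage. Without a map, you would have no way of weighing that reading against recombination in the capillaries.

Stain reporter-carrying mutants and controls for VE-cadherin and LYVE1. Find capillaries by their blind ends, since mutant collectors acquire LYVE1, and score matching vessels with genotypes hidden.

Defects restricted to reporter-positive cells point to local deletion. Abnormal reporter-negative capillaries favor an indirect effect, although reporter silence cannot guarantee an intact gene. Capillaries resembling controls mean no detectable spread at day 33.

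If the defect appears with capillaries spared, leave the local requirement open and report that normal capillaries need Efnb2 somewhere in the Prox1-targeted cells. Start the reporter cross now.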